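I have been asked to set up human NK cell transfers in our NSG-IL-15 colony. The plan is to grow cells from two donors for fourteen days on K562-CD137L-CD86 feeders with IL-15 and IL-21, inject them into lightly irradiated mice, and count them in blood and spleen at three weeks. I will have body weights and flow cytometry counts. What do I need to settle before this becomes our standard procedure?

The main thing to settle is how the culture ends. My instinct is to feed cytokines until harvest, but in NOG-IL-15 mice, cells grown that way cause weight loss 24–48 hours after transfer. It usually passes, though irradiation worsens it and with some donors it is drastic. In that strain, washing the cells and resting them without cytokines for the last 2–4 days prevents the loss, and they persist at least as well.

Our NSG-IL-15 mice have much lower IL-15 levels, so I can't assume they will respond alike. That calls for a small pilot with each donor.

1. I will expand the cells as planned and split the culture on day 11.
2. I will wash one half and move it into cytokine-free medium for three days. The other half will keep its IL-15 and IL-21.
3. I will irradiate three small groups of mice identically, at a dose approved for our strain.
4. On day 14, I will wash both preparations equally, so that a difference in harvest washing cannot pass for an effect of resting.
5. After taking baseline weights, I will give one group ten million rested cells in a single intravenous dose, another the same number of unrested cells, and the third vehicle. The vehicle group will show what irradiation and handling do alone.
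6. I will weigh every mouse daily for at least three days, calculate its percentage change from baseline, and apply our humane endpoints.
7. At about three weeks, I will count human NK cells in blood and spleen.

If no group loses weight, I will record the rest as optional for that donor. If only the unrested group loses weight and the rested cells persist, the three-day rest goes into our procedure.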